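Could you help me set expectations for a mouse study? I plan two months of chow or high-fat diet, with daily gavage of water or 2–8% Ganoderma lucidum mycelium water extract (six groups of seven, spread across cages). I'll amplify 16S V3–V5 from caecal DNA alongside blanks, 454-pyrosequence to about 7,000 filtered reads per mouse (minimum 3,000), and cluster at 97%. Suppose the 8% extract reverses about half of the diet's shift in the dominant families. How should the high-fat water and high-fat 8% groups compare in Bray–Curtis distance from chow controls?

The high-fat 8% group should sit closer to the chow controls than the high-fat water group does, because Bray–Curtis distance is driven mainly by abundant taxa, which are the ones your extract restores.

Could 3,000–7,000 reads be too few to see this? That depth will miss many rare OTUs, which would matter for estimating total richness, but each contributes very little to Bray–Curtis. Even at 3,000 reads, a family making up 20% of the community gives about 600 reads, with a sampling error of roughly 0.7 percentage points. Diet commonly moves dominant families by ten points or more. Subsampling every mouse to the same depth also keeps the small added distance similar across groups.

The depth is therefore adequate, and the expectation holds. Provided the recovering OTUs are those found in chow mice, the 8% group should fall roughly midway between the high-fat water group's distance and the baseline distance among chow mice themselves. For illustration, if those were 0.7 and 0.3, you would expect about 0.5.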